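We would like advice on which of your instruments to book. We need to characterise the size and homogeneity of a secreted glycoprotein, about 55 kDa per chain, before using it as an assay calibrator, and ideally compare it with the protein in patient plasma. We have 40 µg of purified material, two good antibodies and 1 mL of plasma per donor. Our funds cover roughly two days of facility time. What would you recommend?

Book half a day of mass photometry and use the remainder for analytical size exclusion with fraction collection.

Mass photometry shows the oligomer distribution using under 1 µg. Measure at around 10 to 50 nM, immediately after dilution and again later to detect dissociation. SEC-MALS is better if complexes fall apart when diluted or you need the glycan contribution, but could consume most of your stock.

Neither can pick your protein out of plasma. Instead, run 100 to 250 µL per donor on a Superose 6 Increase 10/300 column, collect 0.25 to 0.5 mL fractions and assay them with your antibodies. Compare with calibrator run alone and spiked into depleted plasma, remembering that glycans inflate apparent size.

Allow about an hour per run, and check beforehand that your immunoassay tolerates roughly twentyfold dilution.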